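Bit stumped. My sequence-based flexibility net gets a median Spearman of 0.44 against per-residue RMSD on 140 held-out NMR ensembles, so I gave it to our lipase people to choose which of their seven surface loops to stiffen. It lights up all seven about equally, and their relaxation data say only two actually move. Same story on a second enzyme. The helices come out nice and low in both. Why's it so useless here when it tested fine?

Most likely your net has learned to tell loops and termini from regular secondary structure, and little about which loops move. Loops usually vary more than helices and strands, so that alone could earn most of your 0.44. Your lipase people need a ranking among loops, which your test never isolated.

The quickest check is to rescore the 140 ensembles with a baseline that knows only predicted secondary structure: run PSIPRED and set helix = 1, strand = 2 and coil = 3. Calculate Spearman per protein, averaging tied ranks, and compare with your net using the median paired difference and a Wilcoxon signed-rank test. Repeat with distance from the chain ends added to the baseline. Then drop the tails, average over each internal loop, and correlate within proteins that have enough loops. If you don't clearly beat the baseline and your loop ranking is near zero, you have the answer.

The labels may also be to blame. Ensemble RMSD reflects restraint density and refinement protocol as well as motion, so a rigid but poorly restrained loop looks floppy. Compare it with backbone order parameters or heteronuclear NOEs wherever the BMRB has them. If they disagree within loops, train on chemical shift derived order parameters or simulation fluctuations, such as those in ATLAS, and keep relaxation data for testing. Either way, mask the tails and add a loss that ranks loops within each protein.

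If loop ranking is good on your test set, suspect transfer. NMR structures are mostly small proteins, whereas enzyme loops are often pinned by distant contacts, disulfides or metals. Adding burial and contact features from a structure should help. Also ask what moved in the relaxation data. Slow exchange, such as lid opening, is a different target from the fast motion behind low NOEs, and needs its own labels.

For now, the lipase group should work on the two measured loops, first checking whether either forms the lid or lines the active site, since stiffening those can cost activity. For enzymes without data, shortlist loops using normalised crystal B-factors and three simulations of a few hundred nanoseconds each, after checking that this picks out the known movers in these two.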